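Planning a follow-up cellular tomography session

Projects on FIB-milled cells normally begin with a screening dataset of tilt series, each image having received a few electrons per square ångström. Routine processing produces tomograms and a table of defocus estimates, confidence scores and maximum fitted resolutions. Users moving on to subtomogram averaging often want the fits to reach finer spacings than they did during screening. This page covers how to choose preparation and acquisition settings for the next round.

Try thinner lamellae first when you need CTF fits to extend further. Noisy images invite a higher dose, but over approximately 1–9 e⁻/Å² this leaves the fitted resolution of untilted views nearly unchanged.

1. Identify the view at zero tilt to the lamella plane in every screening series. Milling is done at an angle, so this usually differs from stage zero.
2. Tabulate its confidence score and fitted resolution as two quantities. The score rises with dose and can suggest progress when the fit reaches no further.
3. Measure thickness at that site from the tomogram, since the nominal milling value misses local variation.
4. Plot fitted resolution against thickness. Thicker sites generally fit less far, plausibly because they contain a wider spread of defocus that damps the outer Thon rings at any exposure.
5. Read your target thickness from the plot, then mill to it or select regions that satisfy it. This is the step that matters most. Roughly 180 nm is a reasonable initial maximum for averaging, although it is not a known threshold for fitting.
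6. Choose the increment separately, with 3° as the default. For ±60°, n = 120/increment + 1, and dose per image is the total divided by n. A 120–130 e⁻/Å² budget thus gives about 3 e⁻/Å² per image. Finer steps help patch tracking, while per-particle refinement appears to prefer stronger images. Steps of 5° or more impair ribosome template matching, and smaller targets might favour steps below 3°.
7. Verify afterwards that thickness fell and fits lengthened. Judge dose effects only at equal thickness, so that the two are not confused.

Support for this procedure is correlational and limited to one cell type under energy-filtered 300 kV imaging, so estimate the benefit from your own data. Dose may still matter for high tilts, thin purified specimens or exposures below 1 e⁻/Å². Alignment on gold fiducials may also behave differently.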